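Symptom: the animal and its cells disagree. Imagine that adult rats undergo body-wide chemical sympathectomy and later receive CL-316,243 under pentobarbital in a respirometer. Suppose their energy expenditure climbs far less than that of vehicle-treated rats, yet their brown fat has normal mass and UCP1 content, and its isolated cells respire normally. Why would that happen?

A whole-animal response requires delivery of drug, oxygen and fuel, so it can fall while the fat itself is sound. In warm-reared mice with developmental sympathetic loss, this mismatch occurs under pentobarbital, and much of it depends on the anesthesia. The reason is unsettled. The heart and lungs might fall short of oxygen demand, or anesthesia might expose poor insulin secretion. In rats treated as adults, the same effect is a possibility to check, and its size is unknown.

Test treated and control rats both awake and anesthetized, in balanced order with a washout between sessions. Match the dose, handling and temperature, using settings suited to rats. Acclimate them to individual chambers and inject saline before the drug, since movement and handling add noise. Compare the same early and late windows in each state.

A gap that depends only on the window suggests altered response speed. If the gap is equal in both states, keep the anesthetized assay. If it is larger under pentobarbital, base your conclusions on the awake recordings.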